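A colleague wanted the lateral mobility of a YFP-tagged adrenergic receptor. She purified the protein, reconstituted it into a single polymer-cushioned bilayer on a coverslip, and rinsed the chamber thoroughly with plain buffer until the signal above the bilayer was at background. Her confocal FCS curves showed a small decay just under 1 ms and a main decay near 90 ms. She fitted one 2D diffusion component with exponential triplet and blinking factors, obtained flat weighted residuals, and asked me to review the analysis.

Assigning the millisecond decay to blinking is routine, but it can mislead in cells, where the focus also catches tagged receptor diffusing on intracellular membranes. That explanation requires a fluorescent pool outside the membrane plane. Her sample is one rinsed bilayer under plain buffer, so there is no such pool, and a fast 3D term would describe nothing physical. YFP blinking is the appropriate reading, and her fit should stand. She can go ahead and report D = w₀²/(4τD), using her calibrated lateral focal radius w₀ and the 90 ms diffusion time.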